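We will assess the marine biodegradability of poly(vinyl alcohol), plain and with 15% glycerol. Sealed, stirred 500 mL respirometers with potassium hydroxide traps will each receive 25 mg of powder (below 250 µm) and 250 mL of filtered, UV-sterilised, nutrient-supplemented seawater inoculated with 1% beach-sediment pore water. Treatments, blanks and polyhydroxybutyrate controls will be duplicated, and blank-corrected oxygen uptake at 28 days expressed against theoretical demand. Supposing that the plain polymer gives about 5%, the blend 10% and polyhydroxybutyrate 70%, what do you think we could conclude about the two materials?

You could conclude that both materials biodegrade poorly over 28 days under these marine conditions, with no evidence that glycerol makes the polymer itself more degradable.

The 70% for polyhydroxybutyrate shows that the inoculum was active and the system could support and measure substantial degradation. Glycerol is readily consumed and supplies roughly 11% of the blend's theoretical oxygen demand, so its oxidation alone can explain the rise from 5% to 10%. That difference is only about 2 mg of oxygen per bottle and should not be interpreted finely from duplicates.

Some standards run longer, and stopping early would matter most if the materials were well on their way to complete degradation. Here, a fine powder supplied with nutrients reaches only 5% while the control is largely mineralised. Even at that same average rate, the plain polymer would reach only about a third by 180 days. Later adaptation is possible, so state the duration with the result, but it would not alter the finding that neither material is readily biodegradable in this test.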